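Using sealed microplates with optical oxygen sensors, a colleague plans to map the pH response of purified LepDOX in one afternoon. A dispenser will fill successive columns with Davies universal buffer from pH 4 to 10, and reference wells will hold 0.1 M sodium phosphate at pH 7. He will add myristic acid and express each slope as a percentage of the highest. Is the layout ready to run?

The buffers need replacing first. Purified LepDOX and CalDOX hold nearly maximal activity between pH 6 and 9 in suitable single buffers, yet in Davies buffer activity appears only at pH 7 and is about tenfold below the Tris rate. His percentages would present that remnant as a sharp optimum, because scaling cancels only a loss that is proportionally equal everywhere. The reference wells would mislead too, since both enzymes are much less active in 0.1 M phosphate than in acetate or Tris at the same pH. Optical sensors will report the same slowed reaction as an electrode.

Why does the activity fall? An ingredient such as phosphate, present in every Davies well, might inhibit the enzyme. Alternatively, ionic strength might change how much fatty acid is available. Neither explanation is established, and the revised layout does not depend on choosing between them.

First, he should load separate reservoirs with 0.1 M sodium acetate for pH 4–6, Tris–HCl for pH 7–9 and glycine–NaOH for pH 9–10.

Second, he should measure the pH of complete reaction mixtures, because acetate at 6 and Tris at 7 have little buffering capacity.

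Third, every reaction should have the same enzyme concentration, 2 mM myristic acid and 1% (v/v) Triton X-100, with initial slopes read at 25 °C. He should expect little activity at pH 4–5 even in acetate. Fatty acids become less soluble on protonation, so the map includes substrate behaviour.

Fourth, each buffer should get its own trace. Any difference between Tris and glycine at a measured pH of 9 is a buffer effect and should stay unaveraged.

Fifth, if he later adds another homologue, he should compare its usual buffer with 0.1 M Tris–HCl in otherwise identical wells at pH 7.

With the reference wells switched to Tris–HCl at pH 7, which should also become his routine assay buffer, he can run the plate.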